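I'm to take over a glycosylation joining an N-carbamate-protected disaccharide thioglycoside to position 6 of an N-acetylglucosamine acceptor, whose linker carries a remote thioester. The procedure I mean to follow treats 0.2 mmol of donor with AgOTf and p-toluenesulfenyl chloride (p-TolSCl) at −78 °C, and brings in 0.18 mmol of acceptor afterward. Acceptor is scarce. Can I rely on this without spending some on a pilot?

Yes, I can. This sequence is known to give about 70% with this kind of donor, this acceptor and this promoter, so I have nothing to extrapolate. What I mustn't do is simplify it by putting both sugars in at the start. That would leave me little product, whether I used p-TolSCl/AgOTf or NIS/TfOH.

My attention therefore belongs on the timing. I'll dry the donor for half an hour over fresh 4 Å sieves (100 mg) in dichloromethane (2 mL) before chilling it. AgOTf (0.6 mmol, in 0.5 mL of 1:1 ether/dichloromethane) gets five minutes of stirring, and then I'll inject exactly one equivalent of p-TolSCl. The yellow should fade in seconds, but my signal to continue is the loss of the donor spot on TLC, usually inside ten minutes.

Only then will I run the acceptor down the wall in dichloromethane (0.5 mL). After an hour's warming to −20 °C, and with the acceptor consumed, I'll add diisopropylethylamine (100 µL) and filter through Celite. I'll commit the full batch.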